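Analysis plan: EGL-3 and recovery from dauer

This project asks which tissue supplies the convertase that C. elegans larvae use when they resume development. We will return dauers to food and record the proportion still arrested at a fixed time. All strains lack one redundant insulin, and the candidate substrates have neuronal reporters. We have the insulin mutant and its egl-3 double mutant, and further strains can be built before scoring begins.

The primary comparison will be between animals with endogenous egl-3 excised in neurons, animals with it excised in intestine, and unexcised controls. A tissue will be called necessary only if verified excision there impairs recovery. Single-copy restoration will serve as confirmation.

Rescue will be secondary because a convertase transgene can sometimes act from tissue with no detectable substrate, possibly by secretion. Success with a neuronal construct alone would therefore leave the normal source unresolved.

We will express EGL-3 in neurons, intestine and muscle, pairing every line with its non-transgenic siblings. Muscle normally lacks the enzyme and will test action at a distance. The rescued fraction will be (M − T)/(M − B), using the proportions still arrested in double mutants (M), transgenics (T) and the insulin mutant (B). Tissues will be ranked only at comparable expression.

We make no prediction for intestine. Support for distant rescue is limited to dauer entry, and findings differ among laboratories, with other traits rescued only from certain neurons. The analyst must check which pattern recovery follows.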